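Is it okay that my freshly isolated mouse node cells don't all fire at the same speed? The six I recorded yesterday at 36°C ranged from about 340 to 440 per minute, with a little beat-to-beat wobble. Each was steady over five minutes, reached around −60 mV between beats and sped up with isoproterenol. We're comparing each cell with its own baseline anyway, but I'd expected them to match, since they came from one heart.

Yes, that's normal. Rates of 340 to 440 per minute are reasonable for isolated mouse node cells at 36°C, and steady firing, a maximum diastolic potential near −60 mV and a response to isoproterenol all point to healthy cells.

Cells from one node differ in size, ion channel density and calcium cycling. In the intact heart, electrical coupling pulls them into a common rhythm and smooths out their fluctuations. Once separated, each shows its own rate and a little beat-to-beat wobble.

Comparing each cell with its own baseline is the right design. Let the rate settle, then average the same length of recording, say 30 seconds, before treatment and at the plateau of the response. Report absolute rates alongside the changes, because slower cells often show larger percentage increases. Keep the bath within about half a degree when switching solutions, since a temperature shift can look like a drug effect. For the statistics, use several mice and account for which cells came from each.

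Set your exclusion criteria now, such as progressive slowing, sustained depolarization or a deteriorating seal during baseline, and don't drop a cell just for being faster or slower than the others. From what you describe, I'd keep all six and carry on.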